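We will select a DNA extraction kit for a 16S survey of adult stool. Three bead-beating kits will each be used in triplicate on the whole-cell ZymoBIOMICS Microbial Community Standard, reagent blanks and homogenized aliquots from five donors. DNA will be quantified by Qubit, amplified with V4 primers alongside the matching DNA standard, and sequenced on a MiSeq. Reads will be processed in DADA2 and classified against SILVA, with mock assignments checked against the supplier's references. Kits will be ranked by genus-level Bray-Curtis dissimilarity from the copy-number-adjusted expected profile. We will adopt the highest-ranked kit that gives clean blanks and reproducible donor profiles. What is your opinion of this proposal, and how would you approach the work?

The first place I could lose part of this community is lysis, since tough Gram-positive cells may stay intact and leave with the debris. The whole-cell standard contains both tough and fragile bacteria, so that loss should show in the ranking. Its preservative can also release DNA from fragile cells, which would matter if the cells were pelleted and the liquid discarded. However, stool kits normally take the suspension straight into the bead tube, and nothing here suggests otherwise.

After extraction, primer preference and unequal 16S copy numbers could distort the proportions, perhaps even flattering a kit whose bias runs the opposite way. The adjusted expectation handles copy number, and the DNA standard exposes distortion arising after extraction. The two yeasts contribute to the Qubit reading but do not belong in the expected 16S profile, so they should not affect the score.

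Reads could also end up under the wrong name. V4 separates some enteric bacteria poorly, and SILVA's labels may differ from the supplier's, making a recovered genus look absent. Checking assignments against the reference sequences covers this, while scoring by genus reunites variants from different operons in one organism.

My remaining concern is that eight bacterial species in preservative lack the inhibitors, solids and diversity of stool. The donor aliquots test whether each kit performs consistently in that material, and the blanks reveal reagent contamination. They cannot prove that every gut taxon is recovered accurately, but choosing a consistent kit with low measured bias does not require that proof.

I would go ahead as planned. I am fairly confident that the risks most likely to produce a poor choice of kit are already covered by the controls.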